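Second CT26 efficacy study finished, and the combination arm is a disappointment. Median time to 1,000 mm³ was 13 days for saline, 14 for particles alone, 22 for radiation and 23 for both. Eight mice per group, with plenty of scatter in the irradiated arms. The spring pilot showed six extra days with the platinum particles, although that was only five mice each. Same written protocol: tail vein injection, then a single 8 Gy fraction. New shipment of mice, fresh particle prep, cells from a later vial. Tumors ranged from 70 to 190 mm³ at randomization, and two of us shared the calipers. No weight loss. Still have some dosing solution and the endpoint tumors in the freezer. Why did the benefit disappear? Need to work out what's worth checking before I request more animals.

Most likely the pilot overestimated a modest or absent benefit. With five to eight mice and that much scatter, gains of six days and one day can reflect the same underlying effect. I'd check these in order:

- Reanalyze both studies mouse by mouse, adjusting for starting volume, and compare confidence intervals. Your size range spans about 1.4 doublings, worth several days of growth. Look for an offset between caliper operators too.
- Test whether the new prep delivered less platinum. Run ICP-MS and DLS on the dosing solution against pilot material or records, remembering that freezing can cause aggregation. Low content or poor quality means remaking it. Endpoint tumor platinum will reveal only a gross delivery failure, given growth and clearance.
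- Compare the saline and radiation arms across studies. A shift points toward cells, mice or dosimetry, so check mycoplasma, irradiator output and the actual injection-to-irradiation intervals.

Then run a clonogenic assay with the current cells and both preps, if available. If only the old prep sensitizes, fix the synthesis. If neither does, try an earlier cell vial before requesting animals.

If the particles pass, confirm tumor platinum at irradiation time in three or four mice. Repeat with tumors of 80 to 120 mm³ and one blinded measurer. Detecting four days with a five-day standard deviation takes about 25 mice per irradiated arm, so decide whether that benefit is worth pursuing.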